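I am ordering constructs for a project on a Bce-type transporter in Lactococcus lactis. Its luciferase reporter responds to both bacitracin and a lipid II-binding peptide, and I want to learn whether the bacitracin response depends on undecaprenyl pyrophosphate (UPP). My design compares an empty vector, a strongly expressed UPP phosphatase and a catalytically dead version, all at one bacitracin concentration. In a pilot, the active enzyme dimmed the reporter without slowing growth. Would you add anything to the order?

Yes, order a knockout of the main UPP phosphatase and a complementing copy. Raising UPP may be more revealing than draining it. An overproduced phosphatase can cost you half the signal through general effects while growth stays normal. The dead enzyme cannot exclude that, because catalysis itself may upset the whole pathway.

Next, replace the single concentration with a subinhibitory dilution series, including zero, for both bacitracin and your peptide. Measure luminescence per OD once it first steadies. After inspecting the raw plateaus, express each curve as a percentage of its own range and fit y = 100/(1 + (EC50/dose)^h), with midpoint dose EC50 and slope h. An extra sum-of-squares F test tells you whether the strains need separate EC50 values.

UPP dependence predicts that the knockout needs less bacitracin, keeps its curve shape and responds normally to the peptide. A related sensor should also be unaffected. Uniform dimming with unmoved midpoints leaves your question open.

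This reasoning rests on Bacillus subtilis, and findings elsewhere are mixed. Check that complementation reverses any shift in Lactococcus.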